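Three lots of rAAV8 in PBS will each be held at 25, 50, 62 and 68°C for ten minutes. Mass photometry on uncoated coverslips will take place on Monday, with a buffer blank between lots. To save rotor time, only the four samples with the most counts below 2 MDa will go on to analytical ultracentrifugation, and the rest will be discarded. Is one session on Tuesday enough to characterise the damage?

The booking rests on a screen whose signal is assumed to rise with damage. But where intact material creates its own background, and damage switches that background off, a screen can rank samples backwards. The confirming method then never sees the ones that matter.

Undamaged rAAV8 binds to bare glass reversibly, with departures making up roughly two-fifths of events. Broad low-mass counts come with this traffic, probably because passing contacts are misread as light particles. Above about 60°C, capsids carrying VP1/VP2 mostly stop leaving, and the counts drop. Your rule could well send the 25 and 50°C samples to the centrifuge and the most damaged ones to the bin. The blanks won't help, since this background requires capsids.

Low-mass counts alone can't select fragmented samples, so schedule by treatment instead.

1. Retain all twelve samples. Book enough runs to cover the 25, 62 and 68°C portions of every lot, even if that takes another day, and stagger heating so that storage times match.
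2. Save signed histograms, and calculate U = unbinding/(binding + unbinding) in mirrored capsid windows. Suspect the artifact if both the positive and negative low-mass spreads follow U.
3. Allow time for nuclease digestion, since a peak around 0.7–1 MDa may be released genomes.
4. Run sedimentation velocity at 230 and 260 nm. Record broad counts as background where nothing is slower than capsids, and as unassigned in samples that aren't run.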